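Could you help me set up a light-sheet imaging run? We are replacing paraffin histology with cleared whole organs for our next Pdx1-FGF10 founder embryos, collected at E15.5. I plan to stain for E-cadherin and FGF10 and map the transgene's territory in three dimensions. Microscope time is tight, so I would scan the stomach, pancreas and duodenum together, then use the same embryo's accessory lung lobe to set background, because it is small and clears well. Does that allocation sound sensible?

Book time for whole lungs, and set background from nontransgenic littermates. This construct can be expected to deform the lung in about half of founders. Pdx1 is weakly and briefly expressed there, and FGF10 apparently sustains the cells that would otherwise turn it off. An expressing accessory lobe would inflate your threshold and erase real signal, while a quiet one could conceal disease in the lobe next door.

I would organize the work this way.

1. Choose organs by shared foregut origin and sensitivity to FGF10, consulting receptor patterns and knockout defects. Leave anything you don't examine classed as untested.
2. Run a PDX1 stain on their wild-type buds, including E12.5 lung. Use sensitive settings, since an exposure suited to pancreas may show nothing. Your E15.5 controls are too old to answer this question.
3. At harvest, retain the candidate organs from every founder along with the gut block.
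4. Scan all five lung lobes and segment each separately, measuring volume and distance between terminal buds. A lone lobe may be abnormal, so save time by lowering survey resolution while keeping full coverage.
5. Establish the source with RNA, because an antibody also detects FGF10 that has spread. Before fixation, photograph each lobe and take a small piece for transgene-specific RT-PCR. Add in situ hybridization across several depths, using additional founders if clearing damages RNA. A negative biopsy may simply have missed a cluster.
6. Process littermate negatives identically, which also accounts for the lung's own FGF10. Transgenic lobes of normal shape may have had earlier exposure.

Report how many independent founders are affected, as repeated involvement points to the construct. The probability of catching at least one is 1 − (1 − p)^n, or roughly 97% for p = 0.5 and n = 5. Treat that p as a loose estimate for visible deformity.

Include a PDX1 channel as well. Persistence beside FGF10 would favor the maintenance explanation, which is still tentative, as the promoter fragment could also be missing repressor elements.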